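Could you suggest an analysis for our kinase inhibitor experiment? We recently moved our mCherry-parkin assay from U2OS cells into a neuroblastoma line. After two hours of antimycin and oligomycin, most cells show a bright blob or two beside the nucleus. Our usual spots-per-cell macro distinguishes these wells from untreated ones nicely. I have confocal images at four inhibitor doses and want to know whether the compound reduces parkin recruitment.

Make brightness and area your main readouts. A partly inhibited blob can become smaller and fainter while remaining one spot, so your macro can separate the controls yet overlook inhibition.

Outline the blobs, allowing for the largest ones. In every cell, add up their areas, and divide their mean mCherry signal by that of the remaining cytoplasm. Report the fraction of cells with no blobs, which have zero area and no ratio. If both measures fall while cell number and mitochondrial clustering hold steady, that supports reduced recruitment at two hours.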